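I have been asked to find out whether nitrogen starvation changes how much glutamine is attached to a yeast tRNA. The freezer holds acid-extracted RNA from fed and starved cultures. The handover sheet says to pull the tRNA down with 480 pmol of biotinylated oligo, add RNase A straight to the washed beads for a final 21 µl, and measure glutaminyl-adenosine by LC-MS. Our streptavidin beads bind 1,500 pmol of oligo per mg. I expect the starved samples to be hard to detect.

I should use only enough beads to hold the oligo, and get my sensitivity from more RNA. Allowing a quarter extra capacity, that means 1.25 × 480 ÷ 1,500 = 0.4 mg per tube.

My instinct would be to double that for the weak samples. But what would the extra beads catch, with the oligo already bound? They would just crowd a tiny digest, and I could lose more than half my peak. Perhaps the enzyme works less well there, or perhaps product stays in the pellet. Correcting for the liquid I recover would not undo that loss.

The evidence for this is narrow, and my beads may behave differently. I will split one fed preparation across 0.2, 0.4 and 0.8 mg, three tubes each, and adopt the lowest mass that comes close to the best signal.

If the starved peaks are too small, I will go from 250 to 500 µg of RNA in both groups, without expecting an exact doubling. Beads and RNA then stay constant, or I could mistake a recovery difference for starvation.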